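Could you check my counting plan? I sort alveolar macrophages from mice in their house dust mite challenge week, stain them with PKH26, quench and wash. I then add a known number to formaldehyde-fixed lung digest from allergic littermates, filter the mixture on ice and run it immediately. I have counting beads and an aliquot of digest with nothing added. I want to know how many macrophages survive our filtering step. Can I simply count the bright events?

Yes, count them. PKH26 can mislead when labeled macrophages remain in a living lung during allergen challenge, because dendritic cells can briefly acquire the dye, possibly by engulfing them. That calls for specificity checks during the challenges. Your digest is already fixed when it meets the labeled cells, so it cannot engulf anything.

Set the positive threshold on the digest alone, gate single cells and convert bright events to absolute numbers with your beads. Divide by the number added to obtain recovery, and compare with an unfiltered mixture to isolate the filter's effect.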